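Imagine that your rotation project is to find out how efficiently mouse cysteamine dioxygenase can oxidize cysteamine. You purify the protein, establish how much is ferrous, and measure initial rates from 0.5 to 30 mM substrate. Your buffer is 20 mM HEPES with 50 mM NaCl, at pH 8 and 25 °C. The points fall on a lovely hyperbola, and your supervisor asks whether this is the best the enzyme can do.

Say yes, and you will probably understate its attainable efficiency about sevenfold. What you are missing is glycerol, and plenty of it. You might expect a syrupy solution to slow things down. Yet at 55%, kcat more than doubles and KM drops by more than half.

Why? Cysteamine can attach to the ferrous iron by its sulfur alone, or productively by sulfur and nitrogen together. Glycerol appears to favor the second arrangement. Crowding does not explain it, because sucrose, PEG-200 and bovine serum albumin all inhibit. Nor will a splash of glycerol get you far.

So repeat your curve in the same buffer at 0, 40 and 55% by volume. That means 0, 500 or 688 µL of 80% glycerol per milliliter, less whatever your enzyme brings along. Aerate gently, start with fresh substrate and subtract enzyme-free controls. Then check hypotaurine itself, calibrating for each mixture. You need that check because the evidence is narrow, and the mechanism is inferred largely from nitric oxide complexes. Finally, write the glycerol percentage beside every constant you report.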